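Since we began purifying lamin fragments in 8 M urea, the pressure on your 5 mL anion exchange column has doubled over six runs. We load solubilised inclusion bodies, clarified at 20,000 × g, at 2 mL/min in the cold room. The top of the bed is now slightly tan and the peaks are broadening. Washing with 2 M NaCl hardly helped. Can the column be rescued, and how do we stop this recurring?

It can probably be rescued. The tan layer suggests lipid, aggregated protein and DNA from the inclusion bodies, which salt alone removes poorly.

1. Check the pressure with the column bypassed, to exclude a blocked inline filter or urea crystals in the tubing.
2. At room temperature, wash out the urea with water. If the manufacturer permits, reverse the flow and run four column volumes of 1 M NaOH at 0.5 mL/min, then leave it for an hour.
3. Rinse with five volumes each of water, 2 M NaCl and water. If pressure stays high, try 30% isopropanol for lipid.
4. Re-equilibrate and inject a small pulse of 1% acetone. Replace the column if the peak is split or badly tailing, or the pressure hasn't recovered.

To prevent a repeat, treat the lysate with nuclease and magnesium before adding any urea. Wash the inclusion bodies twice with 1% Triton X-100, once with 1 M NaCl, then with plain buffer. After solubilising, spin at 100,000 × g for 30 minutes and filter at 0.45 µm.

Cold 8 M urea is viscous and can crystallise, so run at room temperature, using fresh solutions to limit carbamylation, or halve the flow. Clean with NaOH after each prep. If fouling persists, bind the extract to disposable loose resin first.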